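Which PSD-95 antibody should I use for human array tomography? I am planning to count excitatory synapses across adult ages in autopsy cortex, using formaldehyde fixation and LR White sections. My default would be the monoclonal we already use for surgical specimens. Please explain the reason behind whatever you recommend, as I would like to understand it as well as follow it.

A punctum count reflects both how many synapses exist and whether your antibody labels them in that particular material. K28/43, for example, stains surgical cortex well but gives no specific signal in identically processed autopsy cortex, so nearly all excitatory synapses seem to vanish.

We know that is misleading because some sibling clones still label synapses there. Why K28/43 fails is unknown, and the failure has only been described qualitatively. My advice therefore rests on staining behavior, with no mechanism behind it.

Run autopsy and good surgical tissue in parallel, as 70 nm serial sections, with your monoclonal, an independent PSD-95 antibody and anti-synapsin. Trust puncta that flank synapsin and usually extend across at least two sections, setting aside nuclei and lipofuscin.

If the PSD-95 antibodies agree in both tissues, stay with yours. If both fail, look at preservation and processing first. If just yours fails, screen its siblings on your autopsy blocks. For K28/43, get K28/37, K28/74 or K28/77, and use one that passes for every age.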